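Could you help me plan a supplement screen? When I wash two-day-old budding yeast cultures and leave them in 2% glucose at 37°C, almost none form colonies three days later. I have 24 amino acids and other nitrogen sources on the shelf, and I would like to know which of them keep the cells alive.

Most people would add each supplement to the existing assay, but 2% glucose (110 mM) can hide roughly thousandfold protection that appears at a lower, equally lethal dose. First titrate glucose from 0 to 110 mM on unsupplemented cells. Choose the lowest dose giving full killing, probably near 10 mM, checking that counts remain above your detection limit. Screen there, with 110 mM alongside. At each dose, calculate protection as log10(supplemented survival / unsupplemented survival), then compare the two with confidence intervals. Keep supplements that work only in low glucose as dose-dependent hits.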